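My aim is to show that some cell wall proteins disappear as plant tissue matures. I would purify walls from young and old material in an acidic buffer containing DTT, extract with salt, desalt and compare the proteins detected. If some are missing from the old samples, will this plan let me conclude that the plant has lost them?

It won't if the old extracts brown, because missing proteins could then reflect poor preparation. Five-week-old Marchantia tips at pH 4.6 darken badly despite DTT, and 10DG desalting doesn't clear them, so I must check my oldest tissue first. Grinding those tips with 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone (PVPP) gives usable, light brown extracts, probably though not certainly helped by TCEP. If mine darken, I'll try that complete recipe on fresh tissue, beside a grind lacking TCEP at the same measured pH. I'll compare ages using whichever gives pale extracts, sufficient protein and clear bands.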